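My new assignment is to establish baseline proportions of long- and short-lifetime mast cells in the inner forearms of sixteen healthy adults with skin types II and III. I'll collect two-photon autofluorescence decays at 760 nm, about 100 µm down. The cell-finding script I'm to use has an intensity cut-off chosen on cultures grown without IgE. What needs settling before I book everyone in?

In living dermis, presumed mast cells with short lifetimes are about 2.5 to 2.7 times brighter than those with long lifetimes. Unsensitized cultures rank them the other way, so this script was tuned with the wrong group as its faint case. It may drop long-lifetime cells, though I can't assume it does.

I'll start with a skin pilot, fit two exponentials, and provisionally split amplitude-weighted means at below 800 and above 1,000 ps. Then I'll compare binned counts at equal depth and power. Everything the script finds beats its cut-off automatically, so I need to see whether the dim cells trail right down to it, or to background.

If they do, I'll leave power at its safe setting and try a lower cut-off, more binning or a safety-checked longer exposure. That won't necessarily recover mast cells. Elastin, dendritic cells or macrophages could turn up, so additions must pass on size, shape, granularity and lifetime.

With ample clearance, the script stays. Otherwise I'll retune for the faint group and flag any baseline that shifts as setting-dependent.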